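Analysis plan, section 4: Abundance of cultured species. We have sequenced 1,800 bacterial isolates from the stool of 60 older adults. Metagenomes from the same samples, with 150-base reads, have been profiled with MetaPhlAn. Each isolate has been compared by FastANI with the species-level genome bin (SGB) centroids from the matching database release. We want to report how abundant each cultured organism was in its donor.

FastANI labels will be provisional, requiring identity above 94% and aligned fraction above 30%. MetaPhlAn detects marker genes and can report an entire bin's isolates under another SGB, even with the matching database. A direct join would give them false absences or another bin's abundances.

Before joining, we will therefore:

1. Select all isolates failing the cutoffs and up to five at random from every bin, however strong its matches. Five is an untested starting point.
2. Simulate 150-base reads from each genome separately with ART at tenfold coverage.
3. Profile them with the metagenomes' MetaPhlAn version, database and settings, investigating any genome with several substantial hits.
4. Cross-tabulate both labels. Agreements will stand, a unanimous alternative will replace the whole bin's label, and mixed bins will have every member profiled and decided individually.
5. Give failed isolates their MetaPhlAn label, excluding those neither method assigns.

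We will record both labels and join on the final identifier as MetaPhlAn prints it. Isolates undetectable in their own reads will have unknown abundance.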